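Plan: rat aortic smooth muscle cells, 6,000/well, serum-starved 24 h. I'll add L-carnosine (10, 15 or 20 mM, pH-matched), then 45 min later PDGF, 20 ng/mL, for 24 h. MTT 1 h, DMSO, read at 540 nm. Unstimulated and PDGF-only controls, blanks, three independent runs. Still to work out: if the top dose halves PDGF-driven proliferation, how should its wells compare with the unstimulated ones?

The 20 mM wells should still read above the unstimulated ones, about midway between them and PDGF alone.

PDGF-driven proliferation is the increase over the starved baseline, and starved cells remain viable and reduce MTT. If the blank-subtracted absorbances are U for unstimulated and P for PDGF alone, halving the response gives U + (P − U)/2, taking signal as proportional to cell number. For illustration, U = 0.30 and P = 0.50 would give 0.40, which is 133% of unstimulated and 80% of PDGF alone. With C as the carnosine reading, I'll calculate percentage inhibition as 100 × (P − C)/(P − U) within each run, then average the three runs.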